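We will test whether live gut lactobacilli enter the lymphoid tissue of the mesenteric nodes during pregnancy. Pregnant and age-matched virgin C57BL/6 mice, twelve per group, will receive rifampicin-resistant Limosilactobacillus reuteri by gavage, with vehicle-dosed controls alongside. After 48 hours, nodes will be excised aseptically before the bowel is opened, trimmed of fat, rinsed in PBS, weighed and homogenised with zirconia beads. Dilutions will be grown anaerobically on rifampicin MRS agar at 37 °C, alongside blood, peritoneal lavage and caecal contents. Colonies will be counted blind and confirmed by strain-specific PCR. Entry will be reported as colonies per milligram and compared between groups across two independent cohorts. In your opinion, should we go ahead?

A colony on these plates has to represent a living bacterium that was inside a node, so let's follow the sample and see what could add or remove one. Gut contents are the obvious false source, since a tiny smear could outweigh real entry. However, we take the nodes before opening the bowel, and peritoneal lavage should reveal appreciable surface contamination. Blood cultures likewise help us recognise circulating organisms. But where would a bacterium be if it had drained from the gut and never entered lymphoid tissue? It could sit in an afferent lymphatic, on the capsule or in the sinus beneath it. Trimming leaves the capsule and vessel stumps, and rinsing cannot reach inside them. After homogenisation, that bacterium gives a genuine, PCR-confirmed colony, even with sterile blood and lavage. If pregnancy merely increased drainage, we could report increased entry where none occurred.

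We should go ahead with one addition. We will reserve matched nodes with their capsules intact, section them at several depths, and stain for our strain and the B-cell and T-cell zones. Across whole sections, we will count bacteria separately in attached tissue, capsule or sinus, and lymphoid zones. Culture will establish viability, but we will claim entry only if intact bacteria appear within those zones.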